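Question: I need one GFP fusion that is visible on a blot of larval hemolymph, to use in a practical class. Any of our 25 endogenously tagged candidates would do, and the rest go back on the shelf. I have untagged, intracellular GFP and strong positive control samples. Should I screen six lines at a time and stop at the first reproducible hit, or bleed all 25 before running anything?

Best answer: Background bands are the usual fear, but your untagged sample will identify those. More interesting is that you are screening varied targets with only one easy positive, which leaves you blind to how many true ones slip through. These blots can overlook half or more of circulating proteins, probably in part because tags get removed or hinder secretion. Anyone scoring the list's accuracy would underestimate it, and would need a panel of known circulating fusions for comparison.

You, however, want any one visible fusion and will conclude nothing about the others. Misses may well happen, but they cannot make a good band wrong.

Screen in sixes with the controls you have. Stop when a band repeats at the expected size, is missing from the untagged lane and exceeds leakage.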